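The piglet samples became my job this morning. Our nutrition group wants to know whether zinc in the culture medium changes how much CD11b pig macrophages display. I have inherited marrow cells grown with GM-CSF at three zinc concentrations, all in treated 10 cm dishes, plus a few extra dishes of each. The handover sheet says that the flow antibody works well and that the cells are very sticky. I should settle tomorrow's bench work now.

Ordinarily I would leave Accutase on at 37°C until the cells let go, but that could damage the very protein I am measuring. Mouse GM-CSF macrophages lose part of their CD11b signal with warm digestion, probably through cleavage. If zinc changes adhesion or sensitivity to the enzyme, I could create a dose response just by harvesting.

So the timer decides when I stop. After a rinse in PBS without calcium or magnesium, each dish gets 4 mL of room-temperature Accutase and ten minutes on the bench. I will pipette the free cells into cold medium with 10% serum, gently scrape the rest into cold PBS, and combine them. Plenty will still be stuck, and I must resist reaching for the incubator.

The support for this is thin even in mice, so the extra dishes go first. At each zinc level I will compare my harvest with 15 minutes of EDTA on ice plus scraping, dividing Accutase intensity by EDTA intensity in matching live gates. A shortfall from one beyond replicate scatter means less digestion or EDTA throughout. I will check survival and subsets too, because going without enzyme is hard on cells.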